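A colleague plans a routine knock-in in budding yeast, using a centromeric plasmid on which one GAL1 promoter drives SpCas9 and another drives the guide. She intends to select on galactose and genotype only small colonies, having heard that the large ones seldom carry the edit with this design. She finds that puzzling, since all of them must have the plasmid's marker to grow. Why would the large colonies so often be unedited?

They have lost Cas9. The two GAL1 promoters recombine with each other and delete its cassette, while the rest of the plasmid, marker included, carries on. Selection therefore keeps cells that can no longer cut the target, and the ordinary preference for big colonies yields only about one edited clone in twenty.

Her plan is sound, even for a knock-in with no effect on growth. Given a good guide, up to nine in ten small colonies are edited. She should pick those, check the target by PCR, and sequence the positives.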